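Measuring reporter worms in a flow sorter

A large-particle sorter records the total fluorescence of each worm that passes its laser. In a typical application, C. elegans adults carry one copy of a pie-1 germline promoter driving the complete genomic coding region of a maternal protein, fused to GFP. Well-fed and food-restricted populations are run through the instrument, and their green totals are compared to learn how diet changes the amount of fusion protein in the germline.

A hasty analysis would credit all the fluorescence to the germline, although some may be intestinal GFP. The genomic fragment includes native introns, which can contain enhancers that act outside the promoter's tissue. Sites for intestinal GATA factors are suspects, though their role and the frequency of the effect remain unsettled.

Inventory the retained sequence and scan both intron strands. About 2Lp matches arise by chance, for total intron length L and per-position match probability p, so hits merely guide inspection.

Above all, examine whole worms under a microscope before trusting the totals, and include a long exposure. For each diet, subtract the mean gut intensity of age-matched untagged worms imaged identically. A remainder that exceeds control variation, is specific to the GFP channel and recurs in independent insertions is probably real. Subtracting an untagged blank on the sorter would leave this signal in the total.

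If you find it, measure the gonad alone from images, or rebuild from cDNA with synthetic introns and verify that strain before sorting.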